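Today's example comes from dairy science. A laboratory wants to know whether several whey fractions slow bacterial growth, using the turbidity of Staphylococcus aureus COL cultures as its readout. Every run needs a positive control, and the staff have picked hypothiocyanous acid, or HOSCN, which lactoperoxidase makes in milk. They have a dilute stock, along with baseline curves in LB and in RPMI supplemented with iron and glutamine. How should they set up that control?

They should set it up in LB. Many of you will have picked RPMI, reasoning that rich broth mops up oxidants. Yet this organism is easier to inhibit with HOSCN in the broth. There, roughly 135 µM buys you an hour's pause and 250 µM about two, before normal growth returns. In supplemented RPMI, expect hardly any pause even at 250 µM. A perfectly good control would look dead, and a dilute stock leaves little room to add more.

So take fresh, enzyme-free HOSCN of measured concentration. Split three independent LB cultures at an OD540 of 0.5, add 0, 95, 135, 175, or 250 µM in equal volumes, and watch for four hours. Keep a dose that gives an obvious pause without lowering viable counts.

Why does RPMI blunt the effect? We don't know. It might consume the oxidant, or it might make the cells more tolerant. The evidence is also limited to this strain, so for a dairy isolate or another oxidant, run both media side by side and let growth decide.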